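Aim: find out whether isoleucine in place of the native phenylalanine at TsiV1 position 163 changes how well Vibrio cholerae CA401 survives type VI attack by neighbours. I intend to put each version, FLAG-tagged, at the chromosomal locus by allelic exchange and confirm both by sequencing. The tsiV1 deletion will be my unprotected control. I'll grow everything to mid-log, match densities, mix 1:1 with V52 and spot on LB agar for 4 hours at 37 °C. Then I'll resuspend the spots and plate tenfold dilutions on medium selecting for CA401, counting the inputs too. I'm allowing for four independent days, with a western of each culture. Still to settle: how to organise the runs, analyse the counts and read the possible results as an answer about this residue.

I first ask whether this assay can reveal TsiV1 function. V52 fires its system constitutively and delivers TseL, the effector TsiV1 neutralises, so four hours on agar is suitable. Its other effectors could hide a difference if they killed CA401 regardless of TsiV1, but CA401 should carry matching immunity proteins. The gap between the phenylalanine strain and the deletion will show directly how much protection I can measure.

Could FLAG distort the comparison? Both versions carry it, so it would have to abolish most protection or interact specifically with residue 163. Neither seems likely for a small C-terminal tag that leaves the export signal alone. Strong protection over the deletion would dismiss the first possibility, and including the untagged parent is a cheap check on partial impairment.

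I would run all strains together each day from fresh colonies, using one V52 culture and taking western samples at mixing. I would confirm that V52 alone gives no colonies on the selective medium, and include spots with secretion-defective V52, or without attacker, to check growth. For each strain, I would calculate log10 of output over input CFU per spot, recording zero counts as below the detection limit. The main result is the isoleucine-minus-phenylalanine difference within each day, averaged over four days with a 95% confidence interval.

The plan should answer the question. Provided the deletion survives clearly worse than the native version, ideally by tenfold or more, isoleucine survival near the deletion means lost protection, an intermediate value means partial protection, and a value above native means improvement. Lower survival with less protein suggests reduced stability, while normal protein suggests impaired binding or localisation. Matching survival with a narrow interval means the substitution makes no appreciable difference under this attack. If the controls do not separate, I cannot judge the residue.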